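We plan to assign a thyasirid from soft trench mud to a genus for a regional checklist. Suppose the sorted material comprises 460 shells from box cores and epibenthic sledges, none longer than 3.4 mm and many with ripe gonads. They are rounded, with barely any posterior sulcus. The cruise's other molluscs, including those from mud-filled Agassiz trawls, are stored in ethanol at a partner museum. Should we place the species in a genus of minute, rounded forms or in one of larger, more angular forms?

We will choose the genus after examining the museum lots. In trench thyasirids, cores and sledges can collect hundreds of small specimens and miss the large ones. Small shells can also be less angular, with a weaker lunule, posterior sulcus and commarginal undulations, so the characters behind our choice may change with growth. Our sample size cannot correct a bias shared by all the samples, and ripe bivalves can keep growing.

1. We will first borrow the thyasirids and unsorted residues from trawls that dug deeply and brought up abundant sediment. Such hauls can recover the missing sizes. Evidence for their advantage is thin, but the cost is only extra sorting.
2. We will compare the largest shells from each gear, including lots labelled as related species, where a differently shaped large form could have been filed.
3. If larger candidates appear, we will try prodissoconch characters or DNA to establish whether they belong with our small shells.
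4. We will measure a size series to 0.1 mm and describe outline, lunule, sulcus and sculpture separately for small and large shells.
5. We will state the gear and sieved depth, and give the size of ripe specimens separately from the observed maximum.

If the trawl lots prove unsuitable, we will try sieving the sediment below 20 cm separately in the next few cores already scheduled. Large animals there would justify deeper sieving as routine. Finding none would leave the question open, since large animals might be rare or patchy instead of deeply buried.

If larger shells prove to be the same species, we will revise the diagnosis and choose the genus from the whole series. If deep-digging, large-volume samples from several sites give many specimens with the same small limit, we will treat the species as minute and assign it on its present characters. With neither result, we will list it on schedule under a provisional genus, adding: "Shell to 3.4 mm in the material examined; full-grown size and form remain unconfirmed."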